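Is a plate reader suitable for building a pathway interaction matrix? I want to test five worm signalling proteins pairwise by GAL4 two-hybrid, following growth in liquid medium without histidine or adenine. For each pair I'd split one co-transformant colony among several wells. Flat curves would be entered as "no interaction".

Best answer: Those wells all test one colony. On plates with that selection, some real pairs respond in only 5–20% of colonies, so one pick usually misses them. Could that carry over to your liquid cultures? My guess is yes, for some pairs.

Start with one important negative. Give about 100 colonies a well each, match that for both empty-vector controls, and compare responder counts using Fisher's exact test. Should a minority exceed background, try scoring fractions from 50–100 colonies throughout the matrix. Until then, enter flat curves as "unresolved".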